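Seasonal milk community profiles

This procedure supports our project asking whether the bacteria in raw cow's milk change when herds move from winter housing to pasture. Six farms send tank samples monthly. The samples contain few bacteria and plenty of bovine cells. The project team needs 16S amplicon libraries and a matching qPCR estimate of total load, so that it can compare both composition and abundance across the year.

These profiles come from the few bacteria collected when milk is centrifuged. In untreated milk, casein comes down with them as a clot. A short EDTA treatment of that pellet seems chemically sufficient, but leaves about three- to fourfold less 16S signal than adding EDTA beforehand. Step 1 therefore matters most.

1. Before any spin, mix 45 mL milk with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE to prevent clotting. Keep this order all year, or a procedural change could look seasonal.
2. Collect cells at 13,000 × g for 20 minutes at 4 °C. The pellet should be free of clots. Remove the fat and all but 1 mL of supernatant. Resuspend, spin for one minute at 16,000 × g, and retain the pellet in 100 µL.
3. To expose host DNA, add 880 µL quarter-strength Ringer's solution and 20 µL proteinase K (20 mg/mL). Hold at 55 °C for 30 minutes, spin for five minutes at 5,000 × g, and discard the supernatant.
4. Destroy that DNA with 10 U DNase I in 100 µL magnesium-containing buffer for 20 minutes at 37 °C. Inactivate at 85 °C for 10 minutes.
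5. Lyse with lysozyme and mutanolysin, then proteinase K, for 30 minutes each. Bead-beat and column-purify. Enzymes alone often yield little, and beads alone underrepresent staphylococci and streptococci.
6. Assess extracts by 16S qPCR against blanks, diluting template to detect inhibition. A roughly tenfold drop in total DNA is expected after depletion.
7. Build libraries with about 20 first-step and 10 barcoding cycles. Pool replicate reactions if yield is poor, because 30 or more first-step cycles skew abundances and reduce diversity.

Support for early EDTA is modest, and its effect on composition is untested. Sequence aliquots of one milk prepared both ways before comparing our profiles with outside data.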